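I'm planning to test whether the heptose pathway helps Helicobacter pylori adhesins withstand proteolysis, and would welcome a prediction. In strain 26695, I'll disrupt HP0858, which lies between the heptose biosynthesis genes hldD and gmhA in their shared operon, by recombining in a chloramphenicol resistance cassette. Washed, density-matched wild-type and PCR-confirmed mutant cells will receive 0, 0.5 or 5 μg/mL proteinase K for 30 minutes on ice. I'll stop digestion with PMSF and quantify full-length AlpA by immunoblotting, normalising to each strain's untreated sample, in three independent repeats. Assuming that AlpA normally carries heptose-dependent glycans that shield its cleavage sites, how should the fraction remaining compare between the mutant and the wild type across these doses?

If this experiment misled you despite clean controls, the likeliest step would be attributing the difference to AlpA's own glycans. HP0858 encodes HldE, which also supplies heptose for the lipopolysaccharide core. The mutant will have truncated lipopolysaccharide and a disturbed outer membrane, which could expose AlpA to protease independently of glycosylation. Neither PCR nor untreated samples would reveal that. The contribution could be substantial, but it should act in the same direction as glycan loss. It limits your mechanistic claim without undermining the test of whether the pathway protects AlpA.

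The cassette could also alter expression of neighbouring genes. However, hldD and gmhA serve the pathway you are already blocking, so reducing their expression should add little and would not reverse the result.

Finally, unglycosylated AlpA may be less abundant and migrate faster. Normalising to each strain's untreated sample handles the abundance difference, provided the bands remain within the linear range. Just define full-length AlpA from the mutant's own untreated lane, so that you don't score its lower position as cleavage.

On your assumption, the mutant should retain a smaller fraction of full-length AlpA than the wild type. Both equal one at zero protease by definition, and the mutant should then decline more steeply. I would expect a modest gap at 0.5 μg/mL and a clearer one at 5 μg/mL, unless the higher dose digests most of the protein in both strains. That would support a protective role for the heptose pathway. Assigning the protection specifically to AlpA's glycans would take a further experiment, such as removing its glycosylation sites while leaving lipopolysaccharide intact.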